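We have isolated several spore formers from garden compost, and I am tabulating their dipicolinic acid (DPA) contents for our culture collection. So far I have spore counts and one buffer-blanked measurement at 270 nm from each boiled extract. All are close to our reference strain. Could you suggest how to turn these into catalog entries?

Your readings combine DPA released by heat with any other ultraviolet absorbers in the suspension. An isolate with hardly any DPA could thus match the reference, though how often this happens is unknown. For each preparation, incubate equal portions for one hour, one boiling and one at 37°C. Spin them and take the difference in supernatant A270. That preparation's own unboiled value is the essential control. Confirm by assaying both supernatants with terbium fluorescence against DPA standards, and enter (boiled − unboiled concentration) × volume / spore count in the catalog.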